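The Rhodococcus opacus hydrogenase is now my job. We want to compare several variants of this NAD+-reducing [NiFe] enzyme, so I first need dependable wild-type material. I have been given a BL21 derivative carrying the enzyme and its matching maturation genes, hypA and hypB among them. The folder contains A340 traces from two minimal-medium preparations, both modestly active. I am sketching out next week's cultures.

Above all, I need to run a nickel dose series in this exact strain. One starter will feed 21 flasks, covering 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2 three times over. I will process them alike, plot growth and activity per milligram against dose, and use the first concentration at which activity tops out.

Calculating the requirement is tempting. With one nickel per complex, 10 mg/L of a roughly 200 kDa enzyme would hold 10/200 = 0.05 µM. But uptake is incomplete, so that is merely a floor.

Adding plenty is no safer. In M9 autoinduction, the related Cupriavidus necator soluble enzyme gets enough from 1 µM without any added transporter, and 25–100 µM is at best wasted. Raising the dose there compensates somewhat for lacking HypA/HypB, but fails to mimic a permease. On the other hand, Cupriavidus regulatory hydrogenase made with IPTG can improve all the way to 100 µM, even with assisted uptake.

Labs get different answers, and whether enzyme, medium or induction is responsible is unknown. Family resemblance therefore does not excuse me from checking.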